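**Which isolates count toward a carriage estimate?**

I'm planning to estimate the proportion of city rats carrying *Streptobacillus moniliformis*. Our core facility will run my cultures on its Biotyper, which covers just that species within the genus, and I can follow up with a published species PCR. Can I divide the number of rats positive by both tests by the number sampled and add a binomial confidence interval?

**Best answer:** Sequence the isolates before you count them. A sister species can clear 2.0 against that library and amplify in a supposedly specific 16S PCR. Any rat carrying only the relative could inflate your numerator, and a confidence interval won't correct that.

Call your hits "*Streptobacillus* sp." for now. Read nearly all of 16S, expecting at least 99.8% identity to the type strain for real *S. moniliformis* and about 98–98.6% for its sisters. Then make a maximum-likelihood tree from concatenated *groEL*, *recA* and *gyrB*, with 100 bootstraps, type strains and confirmed isolates. Settle ambiguous placements by average nucleotide identity in both directions, where 95–96% marks the species boundary.

You can't borrow a correction factor, as labs get different results and there is no established false-match rate. Try your facility's system early by sequencing several hits with a known control. Even if they all agree, that doesn't show it would reject a relative.

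Report genus carriage from the high scores, and calculate species carriage from rats whose isolates fall in the *S. moniliformis* cluster.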